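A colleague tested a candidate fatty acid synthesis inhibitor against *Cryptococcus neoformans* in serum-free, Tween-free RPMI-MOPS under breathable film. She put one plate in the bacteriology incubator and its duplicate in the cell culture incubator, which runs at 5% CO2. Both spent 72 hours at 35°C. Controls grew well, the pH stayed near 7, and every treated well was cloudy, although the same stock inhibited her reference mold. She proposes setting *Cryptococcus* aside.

**Review:** Her conclusion is sound. A negative result for this class of compound is doubtful when *Cryptococcus* has been grown only in room air, because susceptibility may emerge at tissue levels of CO2. Her duplicate, however, already spent the whole assay at 5% CO2, under film that admits the gas, and it showed no inhibition either. Missing CO2 therefore cannot explain the outcome, and the mold result shows that the stock was active. She should report no inhibition over the tested range, state the incubation conditions, and deprioritize the species as proposed.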